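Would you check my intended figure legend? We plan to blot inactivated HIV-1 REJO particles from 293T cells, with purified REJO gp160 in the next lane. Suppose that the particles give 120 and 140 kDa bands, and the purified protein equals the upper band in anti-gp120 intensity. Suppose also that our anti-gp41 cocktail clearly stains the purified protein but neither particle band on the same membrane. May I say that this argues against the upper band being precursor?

You may. The concern arises when a negative cocktail blot stands alone, since in 293T-derived REJO the gp41 antibody 2F5 faintly stains an upper band that a seven-antibody cocktail misses. Your neighboring lane would show that your cocktail detects gp160 of the same strain, at the relevant loading, on the same membrane. An upper band consisting of precursor should then have stained too. Read the negative result in the usual way, include the standard in the figure, and keep "argues against" in your legend.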